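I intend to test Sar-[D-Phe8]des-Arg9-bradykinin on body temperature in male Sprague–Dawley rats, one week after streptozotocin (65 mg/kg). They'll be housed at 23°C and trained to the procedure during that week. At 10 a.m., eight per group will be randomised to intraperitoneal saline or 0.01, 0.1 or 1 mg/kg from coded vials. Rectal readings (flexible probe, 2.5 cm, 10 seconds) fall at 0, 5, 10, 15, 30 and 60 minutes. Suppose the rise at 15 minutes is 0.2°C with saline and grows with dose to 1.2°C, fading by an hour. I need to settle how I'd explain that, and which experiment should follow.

From the rat's perspective, the first quarter of an hour brings an injection and four probe insertions. These can trigger sympathetic heat production and tail vasoconstriction on just this timescale. However, the rats are habituated, and the coded saline group experiences the same sequence while warming only 0.2°C. Handling would have to produce six times that response, and track a concealed dose, to explain the result. That is implausible.

A probe at 2.5 cm can read below deep core temperature, but a consistent offset largely cancels in changes from baseline and is unlikely to create a graded 1°C difference. Meanwhile, a week of hyperglycaemia is sufficient to induce kinin B1 receptors, which are scarce in healthy tissue. The peptidase-resistant agonist can reach them within minutes, and a rat at 23°C can warm quickly by conserving and producing heat. Recovery within an hour fits clearance and normal thermoregulation.

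The best explanation is a transient, dose-dependent drug hyperthermia, about 1.0°C above saline at the top dose, probably mediated by diabetes-induced B1 receptors. The next experiment should cross 1 mg/kg agonist or saline with a selective B1 antagonist, such as SSR240612, or its vehicle, in both confirmed diabetic and non-diabetic rats. The expected result is little response in healthy animals and blockade in diabetic ones, with the antagonist-only group revealing any baseline shift. Prostaglandin, nitric oxide and vagal involvement can then be tested.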